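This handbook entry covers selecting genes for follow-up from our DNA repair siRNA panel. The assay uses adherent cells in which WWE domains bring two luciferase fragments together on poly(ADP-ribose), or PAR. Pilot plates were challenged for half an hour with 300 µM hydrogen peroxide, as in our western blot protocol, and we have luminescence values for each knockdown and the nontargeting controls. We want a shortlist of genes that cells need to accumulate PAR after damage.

1. **Reset the challenge before calling hits.** Expect this reporter to brighten between about 12.5 and 50 µM peroxide and to lose light at higher doses. At 300 µM, a dark well may be full of PAR, so the pilot ranking could reflect how well each knockdown's cells sustain luminescence.

2. **Prepare a binding-deficient control.** Use the same T2A-linked construct with R163A in the N-terminal fragment's WWE domain. The linkage balances the two fragments, and the mutation exposes changes unrelated to PAR binding.

3. **Titrate under screening conditions.** One day ahead, distribute control-transfected cells of both lines into 96-well plates at 5,000–20,000 per well, with about eight replicates. Test vehicle and twofold dilutions from 200 down to about 3 µM. This matters because the quoted window derives from one cell line, and some lines barely respond to peroxide.

4. **Keep the reading uniform.** After 30 minutes, replace the treatment with medium containing 150 µg/mL D-luciferin, and read at four minutes. A single endpoint without PARG inhibition is sufficient.

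5. **Fix the dose on the upward slope.** Calculate induction as the treated average divided by the vehicle average, separately for each line. Require increasing sensor induction with an unchanged mutant, because beyond the peak more damage yields less light. If no dose qualifies, try a few hundred micromolar methyl methanesulfonate.

6. **Check both directions.** PARP inhibition must decrease the signal and PARG inhibition must increase it, showing that it follows synthesis and breakdown.

7. **Repeat the panel in both lines.** Give each siRNA its own vehicle wells, since knockdowns can alter growth and expression.

8. **Shortlist selective losses.** Keep genes whose depletion reproducibly reduces sensor induction relative to nontargeting controls while leaving the mutant steady. Set aside decreases shared by both lines as interference. A blank PAR blot at this mild dose does not overturn the assay, because blots are much less sensitive.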